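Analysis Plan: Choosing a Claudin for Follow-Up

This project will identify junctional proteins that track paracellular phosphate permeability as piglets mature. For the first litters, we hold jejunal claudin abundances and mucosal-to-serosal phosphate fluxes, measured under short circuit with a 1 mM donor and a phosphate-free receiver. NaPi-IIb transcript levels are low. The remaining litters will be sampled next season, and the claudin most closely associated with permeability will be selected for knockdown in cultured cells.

The obvious analysis would regress flux divided by concentration on each claudin. We will not select a target that way, because a scarce, saturated carrier can still account for much of the flux at 1 mM. If its activity changes with age, any claudin that also changes could appear responsible.

For each remaining piglet, adjacent sheets will provide absorptive flux, Jab, and reverse flux, Jba. The reverse sheet will receive 1 mM phosphate and tracer serosally, with phosphate-free mucosal buffer, at the same pH and zero voltage.

We will estimate Jab/Jba with a confidence interval at each age, since the active share cannot be assumed for this tissue. Passive permeability, estimated as Jba divided by donor concentration, will be regressed on claudin abundance, accounting for age and litter. Active flux, Jab − Jba, will be analyzed separately. Dilution potentials will provide a cross-check, because secretion can inflate Jba, and sheets with damaged edges will be excluded.

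Values from the first litters will be reported as apparent total permeability and will not determine the target.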